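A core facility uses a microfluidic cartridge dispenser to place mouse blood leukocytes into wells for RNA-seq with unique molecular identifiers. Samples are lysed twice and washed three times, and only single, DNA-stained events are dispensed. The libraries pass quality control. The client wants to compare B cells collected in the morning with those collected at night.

**What else might these wells contain?** Red cells have no nucleus to stain and can accompany B cells unnoticed. Around four wells in ten might contain globin RNA, occasionally in abundance. That estimate is tentative, so count yours.

**How would you measure it?** Plot each well's mean log(counts per million + 1) for Hba-a1, Hba-a2, Hbb-bs and Hbb-bt as a histogram. Distinct peaks suggest co-dispensed cells.

**Should positive wells be removed?** No, that wastes usable B cells. Because globin takes reads from other genes, include a covariate: tiers divided at the valleys, or the continuous score if none appear.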